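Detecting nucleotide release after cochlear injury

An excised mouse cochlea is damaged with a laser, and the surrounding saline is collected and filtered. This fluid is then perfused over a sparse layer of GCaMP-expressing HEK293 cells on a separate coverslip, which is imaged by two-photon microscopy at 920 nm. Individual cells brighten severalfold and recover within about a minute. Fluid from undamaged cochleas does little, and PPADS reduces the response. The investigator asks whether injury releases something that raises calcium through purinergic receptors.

When damaged cochlear epithelium is itself being imaged, it can brighten without an indicator, presumably because shrinking supporting cells alter its optics. That signal resembles a calcium response in duration and PPADS sensitivity, and it calls for identically ablated indicator-negative tissue. Here, only filtered fluid reaches the microscope. No cochlear tissue lies in the light path, so the usual analysis applies.

Outline each reporter cell and subtract background from bare glass. Take F₀ as the mean over the 30 seconds before the fluid arrives, and calculate ΔF/F₀ = (F − F₀)/F₀. Score a response when the trace rises more than three baseline standard deviations and then falls. Summarise peak amplitude and the fraction of cells responding, treating each donor cochlea as one replicate.

Compare fluid from damaged and undamaged cochleas, and test portions of each sample with and without PPADS. A consistently larger response after damage, reduced by the blocker, supports the conclusion that injury releases an agonist that raises calcium in the reporter cells through purinergic receptors.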